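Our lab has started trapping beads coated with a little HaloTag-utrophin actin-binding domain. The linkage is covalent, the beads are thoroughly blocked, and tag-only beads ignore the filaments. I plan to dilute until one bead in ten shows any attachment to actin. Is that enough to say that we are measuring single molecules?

First change what you count. Some beads may attach once and never again, probably because force plucks adsorbed utrophin off the blocker. Tag-only beads cannot show this, and its prevalence is uncertain. Measure it by taking beads without Halo ligand through your whole procedure with the full fusion.

Then aim for one bead in ten giving at least two distinct loaded attachments, allowing ample time for rebinding. Beads that attach once stay in the denominator but contribute no lifetimes. Ligand-free beads should almost never meet your criterion. If they do, wash more thoroughly or make it stricter.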